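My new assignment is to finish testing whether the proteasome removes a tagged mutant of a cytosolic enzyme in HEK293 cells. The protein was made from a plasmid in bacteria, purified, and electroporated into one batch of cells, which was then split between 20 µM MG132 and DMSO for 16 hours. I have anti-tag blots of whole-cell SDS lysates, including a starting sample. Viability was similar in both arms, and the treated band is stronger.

Before reading this, I should ask where the protein comes from during treatment. When cells make it from a transgene, long exposure to concentrated MG132 can lower the transcript, even with a constitutive promoter. The band can then weaken although degradation is blocked, and I would need mRNA measurements to interpret it.

Here the cells received finished protein. The plasmid was used only in the bacteria, so these cells have no transgene message to lose, and the tag distinguishes the delivered enzyme from their own. Both arms also began with the same load, because they were split after electroporation. Transgene RT-qPCR would have nothing to measure.

I can therefore read the stronger band in the ordinary way, as slower loss of protein. I will quantify within the linear range, normalize to loading, and express each endpoint as a fraction of the starting sample across independent repeats. I will also confirm polyubiquitin accumulation and repeat with epoxomicin, since MG132 inhibits other proteases too. If both drugs preserve the enzyme, I will report support for proteasomal degradation.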